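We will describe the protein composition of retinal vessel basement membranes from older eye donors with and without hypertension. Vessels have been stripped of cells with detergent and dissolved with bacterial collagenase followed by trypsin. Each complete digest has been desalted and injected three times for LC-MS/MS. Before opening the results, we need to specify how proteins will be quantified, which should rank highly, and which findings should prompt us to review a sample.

Collagen IV remains a leading signal in complete collagenase and trypsin digests of these membranes. A tryptic search misses its cleaved helix, but resistant NC1 domains probably contribute intense peptides, an explanation that has yet to be tested. Ranking it beside nidogen on the grounds of poor coverage would set our expectation about three- to fivefold too low.

We will therefore search with trypsin specificity, sum peptide areas by protein and remove cellular contaminants. Each share will equal 100 × protein area / summed matrix area, reported by chain and by family.

We anticipate that collagen IV chains together will contribute around a sixth of matrix signal, although laminins may exceed them. As rough checks, collagen IV α1:α2 should approach 2:1, and laminin α5, β2 and γ1 should be comparable. Since the supporting evidence is narrow, our replicates will determine tolerances.

Weak collagen IV will trigger a review of dissolution records and NC1 peptide intensities before any biological interpretation. An undetected α5 chain will not be taken as evidence of unusual collagen trimers. Without absolute standards, we will make no claims about mass fractions.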